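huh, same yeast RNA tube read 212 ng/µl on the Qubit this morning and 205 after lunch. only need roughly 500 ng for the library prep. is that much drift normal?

Yes, that's normal. The readings differ by about 3%, which is well within what you'd expect from pipetting 1 or 2 µl and small temperature changes in the assay tubes. It isn't a sign of degradation, and there's no need to measure again.

Call it 208 ng/µl and use 2.4 µl. That gives you 492 to 509 ng whichever reading is closer, and the prep won't notice the difference. Keep the tube on ice and carry on.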